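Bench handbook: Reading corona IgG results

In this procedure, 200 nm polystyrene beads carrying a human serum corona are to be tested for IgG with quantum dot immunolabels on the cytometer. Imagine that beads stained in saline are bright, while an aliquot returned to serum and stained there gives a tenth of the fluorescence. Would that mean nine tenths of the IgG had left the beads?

Calling this IgG loss would confuse reduced binding with missing protein. On these beads, serum hinders labelling while present.

1. Repeat both titrations, using IgG-depleted serum at 50% to limit competition. Still expect only about 5–20% of the saline plateau.
2. Equalise bead concentrations, because every event sums many beads.
3. Expose beads to depleted serum for an hour, wash, and stain in saline to check for lasting epitope loss or coverage.
4. Stain others in saline, wash, and read in depleted serum to check optics and probe retention.
5. If both controls stay bright, report hindered binding.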